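Does finding nothing mean that nothing happened? Small fibrin clots injected into the artery feeding a rat's brain lodge in its vessels, yet can be gone within a day, by a route still unknown. Tissue collected later shows no clots. Any disturbance that ends before it is inspected is liable to be underestimated.

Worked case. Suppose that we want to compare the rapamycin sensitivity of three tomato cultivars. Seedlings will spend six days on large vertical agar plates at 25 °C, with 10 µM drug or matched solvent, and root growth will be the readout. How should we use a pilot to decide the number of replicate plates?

Replication depends on effect size, which depends on when we look. Here the temporary obstruction would be the drug's hold on the root. In Arabidopsis, that can lapse within two days, possibly through precipitation. Unlike a cleared clot, it leaves a measurable deficit, but a diluted one: 30% inhibition for two days out of six appears as roughly 10%. If tomato behaves similarly, we would pour extra plates to chase a needlessly small difference.

Use the pilot to test that suspicion. Mark tips at transfer and daily, and divide each day's treated growth by the same cultivar's control growth that day. Choose one window in which inhibition is still present, then calculate replication from the cultivar differences and plate-to-plate variation within it.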